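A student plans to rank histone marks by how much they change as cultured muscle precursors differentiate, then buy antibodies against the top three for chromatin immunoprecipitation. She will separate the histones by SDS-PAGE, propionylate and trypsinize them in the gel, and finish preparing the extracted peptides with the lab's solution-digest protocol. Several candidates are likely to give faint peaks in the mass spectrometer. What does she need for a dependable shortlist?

**1. How do the peak areas behind her ranking arise?**

Trypsin exposes new N-termini, which are then labeled with phenyl isocyanate (PIC). The amount of each mark is estimated from the peak of its labeled peptide. Molecules that escape labeling have a different mass and contribute nothing to that peak.

**2. Why could the borrowed protocol affect which antibodies she buys?**

Its 60-minute treatment with 1% PIC leaves an appreciable share of gel-extracted histone peptides unlabeled, for reasons that are unknown. With signal divided between two forms, a faint candidate becomes harder to measure and could miss the shortlist.

**3. How should she prepare the samples?**

She should bring each extract to 10 µl, buffered at pH 8.5. In a fume hood, she should add 3 µl of freshly made 5% PIC in acetonitrile, then allow 90 minutes at 37 °C. Labeling will be more extensive, though some unlabeled peptide may remain, so PIC belongs in the search as a variable modification. She should base her antibody order on samples prepared this way.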